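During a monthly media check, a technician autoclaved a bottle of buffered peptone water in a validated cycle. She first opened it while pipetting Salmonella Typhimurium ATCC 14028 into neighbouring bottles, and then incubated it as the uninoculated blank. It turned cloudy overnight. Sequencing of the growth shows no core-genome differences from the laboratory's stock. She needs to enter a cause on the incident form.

Whatever grows in a bottle must come from the medium, an added sample or handling. When a patient, food or environmental sample is added, a match to ATCC 14028 is ambiguous, since descendants living outside laboratories can have the same core genome as the stock. This bottle received no sample, and autoclaving removes the medium as a source. That leaves handling, which took place beside the matching culture. Enter cross-contamination from the control as the cause, disinfect the pipette and bench, and repeat the check with fresh medium.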